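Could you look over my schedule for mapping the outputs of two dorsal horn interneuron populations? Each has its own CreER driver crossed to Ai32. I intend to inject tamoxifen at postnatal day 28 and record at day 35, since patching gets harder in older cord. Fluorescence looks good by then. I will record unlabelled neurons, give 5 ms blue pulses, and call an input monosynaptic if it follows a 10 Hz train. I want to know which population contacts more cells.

A quick result from this schedule could show both populations as barely connected simply because neither fired. At one week, expect small depolarizations despite good fluorescence, probably because opsin is still accumulating.

First, move the injection to postnatal day 14. This is the most valuable change, since it gives you three weeks of expression while keeping your recording age.

Second, calibrate each driver. Hold labelled cells at −70 mV, apply 500 ms of light, and plot peak current against days since tamoxifen. A rough guide is I (pA) = 9 × days − 53, or about 10 pA at one week and 140 pA at three. It applies to one juvenile-induced line in unsliced cord at about 1.3 mW/mm², and only from roughly day 7 to day 24. Whether brighter light or two reporter copies shorten the wait is untested. Choose an interval adequate for both lines and keep it identical.

Third, estimate what a pulse does using ΔV ≈ I × R × (1 − exp(−t/τ)), where R is input resistance, t is pulse duration and τ is the membrane time constant. For 10 pA, 1 GΩ, 5 ms and 30 ms, you get only about 1.5 mV.

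Fourth, measure spike probability and jitter from rest at 0.1, 2 and 10 Hz in both populations with your mapping light. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices follow 10 Hz. Whether cell type, light or preparation is responsible is unknown.

Finally, map at a rate both follow, starting with ten 5 ms pulses at 0.1 Hz. Drop your 10 Hz criterion, which could discard direct inputs. Look for short, invariant latencies, confirm with tetrodotoxin plus 4-aminopyridine, and count absences only once presynaptic firing is verified.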